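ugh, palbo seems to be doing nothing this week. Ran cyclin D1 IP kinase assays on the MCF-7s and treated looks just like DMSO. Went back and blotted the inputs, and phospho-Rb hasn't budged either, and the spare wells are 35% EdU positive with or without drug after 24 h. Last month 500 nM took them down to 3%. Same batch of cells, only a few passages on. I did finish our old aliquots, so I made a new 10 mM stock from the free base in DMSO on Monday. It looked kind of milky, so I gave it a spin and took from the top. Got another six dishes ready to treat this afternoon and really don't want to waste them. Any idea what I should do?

It's almost certainly the new stock, so don't use it this afternoon. Palbociclib free base dissolves poorly in DMSO, and milky means undissolved, so you probably spun out most of the drug and dosed with far less than 500 nM.

1. If you can, borrow a working aliquot or some palbociclib isethionate or hydrochloride. The isethionate dissolves readily in water at 10 mM, and the hydrochloride should manage 1 to 2 mM with gentle warming. Use the molecular weight on that vial.
2. If you only have free base, use acid to dissolve it. Weigh fresh powder and make a 1 mM stock (0.45 mg/mL) in 50 mM sodium lactate at pH 4, or in 5 mM HCl, vortexing and warming to 37 °C as needed. For 500 nM, add 5 µL per 10 mL of medium, and give the controls the same vehicle.
3. Make sure the stock is completely clear and stays that way at room temperature. Only then filter sterilise it, since filtering a cloudy solution loses drug just as spinning does.
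4. If you can't get a clear stock today, hold the dishes. They can wait a day if they are below about 60 to 70% confluence, and otherwise you can split them.
5. When you treat, include spare wells with vehicle, Monday's stock and the fresh stock, and check EdU at 24 hours. A return to about 3% with only the fresh stock settles it. If that fails too, try a different lot of drug, then thaw an earlier vial of cells and test for mycoplasma.

Before you commit all six dishes to IP kinase assays, bear in mind that palbociclib is reversible and washes off the beads, so treated IPs can look like DMSO even with a good stock. Judge the treatment by input phospho-Rb and EdU, and add 1 µM drug directly to one kinase reaction to show that the activity is sensitive.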